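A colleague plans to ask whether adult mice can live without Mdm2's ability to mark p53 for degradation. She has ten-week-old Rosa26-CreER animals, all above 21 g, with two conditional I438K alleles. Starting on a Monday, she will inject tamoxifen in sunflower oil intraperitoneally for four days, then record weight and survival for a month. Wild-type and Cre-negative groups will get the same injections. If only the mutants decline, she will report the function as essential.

This design would give her a convincing but wrong answer. Induced intraperitoneally, these mutants develop diarrhea and intestinal damage and lose weight until they must be euthanized. Induced subcutaneously with the same amounts, they keep essentially normal weight and gut structure, despite efficient recombination and a buildup of p53.

Neither control group protects her from the mistake. Both lack the induced mutation, so both would thrive whether the mutation kills by itself or only together with abdominal dosing.

The required revision is to inject every group subcutaneously, with 3 mg of tamoxifen on Monday and 2 mg daily from Tuesday through Thursday. She should verify recombination and p53 accumulation so that survival cannot be put down to failed induction.

Her readouts also need widening, since survivors have lasting elevation of plasma lipase, indicating pancreatic damage, and a small, temporary increase in liver enzymes. Because unswitched cells may replace switched ones, she should remeasure recombination when the month ends.

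I recommend proceeding once the protocol specifies subcutaneous injection and these added measurements.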